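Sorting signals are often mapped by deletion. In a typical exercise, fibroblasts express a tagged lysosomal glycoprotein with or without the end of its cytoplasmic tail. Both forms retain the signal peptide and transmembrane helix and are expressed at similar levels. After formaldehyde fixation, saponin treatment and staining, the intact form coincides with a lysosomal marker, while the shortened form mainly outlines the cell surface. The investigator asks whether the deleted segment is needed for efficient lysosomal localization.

A hasty dismissal of this result as a fixation artifact would discard a sound answer. That objection belongs chiefly to peripheral proteins with a large cytosolic reserve. Their soluble molecules can leak out during staining, which exaggerates weak targeting, or their bound molecules can detach. Such proteins must be measured alive. Here, both forms span the membrane, so there is no soluble reserve to lose, and extraction would not explain a gain of signal at the surface.

Proceed with the fixed specimens. Acquire unsaturated images at identical settings, subtract background, and define lysosomes from the marker channel. Express the tagged signal within lysosomes as a percentage of each cell's total, sampling 20 to 30 cells per form across independent transfections. Preservation varies among protocols and laboratories, so confirm as usual that the marker and intact protein have stained properly.

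A reproducible fall in the lysosomal percentage, accompanied by increased surface signal, supports the straightforward reading that the segment is required for efficient lysosomal localization.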